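**Measuring a long isoform when its gene contains an antisense promoter**

A gene's far 3′ exons can look unique to its long isoform and still belong to another RNA. In normal mouse heart, where short triadin (Trdn) dominates, a separate sense RNA starts beside the internal promoter of the antisense lncRNA Trdn-as. Its unannotated first exon splices onto the long isoform's remaining 3′ exons, and it has no open reading frame. Those exons give RNA-seq reads while the long protein is undetectable.

The usual RT-qPCR precaution of spanning a junction therefore does not ensure specificity. Primers within the shared exons would make the same product from both RNAs, so melt curves, amplicon sequencing and strand-specific reverse transcription cannot separate them. Expect such primers to overestimate the long mRNA. The size of the error isn't established, and some distal signal could be real full-length RNA.

**Why it happens**

On a plasmid in cultured cells, the Trdn-as promoter fires in both directions. That makes it the likely driver of the heart RNA, though dependence on the native promoter isn't established.

**What to do**

1. Map the short isoform's terminal exon, and locate the antisense promoter using open chromatin, H3K4me3 and H3K27ac data.
2. Inspect stranded RNA-seq from your own tissue. Look beside the promoter for a new sense first exon, which splices into later host exons but receives no splices from earlier ones. If you find one, treat the later exons as shared.
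3. Check which protein isoform is present by western blot.
4. If the exons are shared, first try bridging the promoter. Put the forward primer in a host exon before it, and the reverse in an exon after it that the short isoform lacks. This excludes the internal RNA by design, but needs validating. Compare a sample that makes the long protein with one that has the internal RNA but no long protein.

A pair lying wholly upstream of the promoter isn't automatically safe. In mouse heart, polymerase pauses around Trdn exons 8–9, so an assay confined there might count RNAs that end early.

**Limits and decision**

The extra RNA is known from one locus in mouse heart. Whether human TRDN or other genes make an equivalent is open, so check any gene with an internal antisense promoter before trusting distal primers.

If stranded data of good depth show no internal sense RNA, the promoter is no reason to change primers. If they show one, don't read distal signal alone as the long isoform: check the protein and try a bridging assay.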